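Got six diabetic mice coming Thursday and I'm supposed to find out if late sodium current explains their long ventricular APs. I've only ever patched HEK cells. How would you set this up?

I'd test whether late sodium current is larger in diabetic cells, then whether blocking it removes their excess AP duration. You'll need matched controls. Practise on spare mice first, ideally with someone who does Langendorff isolations, because getting good cells is the hardest part. Let the diabetic mice acclimatise for a week and confirm their glucose.

- Isolate one heart a day with collagenase at 37 °C, alternating groups. Restore calcium gradually and use quiet, striated rods within six hours.
- Record APs at 35 to 37 °C and 1 Hz in Tyrode's, using 2 to 3 MΩ pipettes and a potassium aspartate internal. Stimulate with 2 ms pulses at about 1.5 times threshold. Whole-cell is easier to learn, but amphotericin perforated patch is better if APD drifts.
- Measure late current in separate cells with a caesium internal, full external sodium and 10 µM nifedipine. Step from −120 to −30 mV for 500 ms, subtract the trace in 30 µM TTX, integrate from 50 to 500 ms and normalise to capacitance.
- Compare APD90 before, during and after 1 µM GS-967 or 10 µM eleclazine, with vehicle time controls. Treat both groups, since healthy cells can shorten too. TTX at 1 to 2 µM is an alternative, though block is partial and the upstroke may slow. Avoid ranolazine here: at 30 µM it can lengthen mouse APD90 despite blocking late current, possibly by also blocking potassium channels.

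Aim for three to five cells per protocol per heart, and analyse with cells nested within mice. Late current is often only tens of picoamps, so discard recordings where leak changes.

More late current, together with block that closes the APD gap, would support your hypothesis. If much of the gap remains, measure transient outward and sustained potassium currents, which are commonly reduced in diabetes. Freeze spare cells from each heart so you can check Kv4.2, KChIP2 and Kv1.5 without more mice.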